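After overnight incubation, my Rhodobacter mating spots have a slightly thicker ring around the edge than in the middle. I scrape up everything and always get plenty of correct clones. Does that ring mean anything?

It's almost certainly harmless. As a spot dries, liquid flows outward and carries cells to the rim, just as in a coffee stain. Those edge cells also have better access to fresh nutrients, so overnight growth exaggerates the ring. It doesn't tell you whether or where transfer happened, and since you get plenty of correct clones, keep scraping up the whole spot.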